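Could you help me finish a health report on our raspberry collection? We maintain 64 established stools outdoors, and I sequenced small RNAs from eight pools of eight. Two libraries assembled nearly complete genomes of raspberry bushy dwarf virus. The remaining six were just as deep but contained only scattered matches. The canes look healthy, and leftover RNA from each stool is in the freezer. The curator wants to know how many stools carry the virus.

The count will have to come from those frozen extracts, and all 64 stools are still in question. Small RNA reads reflect both how much virus is present and how actively the plant silences it. A largely infected pool can look blank, however strong its neighbours are. Healthy canes do not settle the matter either.

1. Check your RT-PCR primers against the assembled genomes. Add assays for other viruses found in any library or previously recorded locally.
2. Test all eight pools, with positive and negative controls. Including the six quiet pools matters most, since that is where you risk undercounting.
3. Sequence the products to exclude host bands, and re-extract unexpected positives to check for contamination.
4. Test every stool in each pool that amplifies.
5. Give the curator the number positive over the number tested, identifying any stools screened only as a pool. Add a binomial interval if you generalise beyond these stools.

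Evidence on how often sequencing misses infections is limited and may not carry over to raspberry. Comparing your two sets of pool results will show how it performed here.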